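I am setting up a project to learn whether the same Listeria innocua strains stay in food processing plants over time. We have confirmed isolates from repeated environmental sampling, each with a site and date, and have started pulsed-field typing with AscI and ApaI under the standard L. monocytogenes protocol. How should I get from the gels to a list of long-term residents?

Make an acceptable AscI pattern your entry requirement, and group on that first. ApaI can fail across an entire L. innocua clone, so demanding two profiles could erase your commonest resident. Give each failure one more attempt from a fresh plug, alongside a control that ApaI is known to cut. When the control works, the plug cuts with AscI and ApaI still fails, keep the isolate under its AscI type plus "ApaI non-typeable". Count these pulsotypes with the others when assessing recurrence in each plant, noting that they rest on one enzyme.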